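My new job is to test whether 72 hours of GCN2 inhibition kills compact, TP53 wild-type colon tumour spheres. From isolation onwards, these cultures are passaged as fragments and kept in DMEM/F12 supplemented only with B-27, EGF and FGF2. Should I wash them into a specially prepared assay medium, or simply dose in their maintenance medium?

Borrowing a growth recipe for a death assay gives me pause, because any drug included to aid survival can make sensitive cells seem resistant. Y-27632 can do this to GCN2 inhibition, cancelling the killing of sphere cores. Labs report mixed results, so negatives obtained in it need checking with and without it.

For that to happen, though, the cells must meet the compound. Reading through the recipe, I find no ROCK inhibitor at any stage, so there is nothing to wash out. Nor do I need a leaner medium, as compact spheres set up nutrient gradients themselves.

I'll add drug or vehicle in maintenance medium, stain live and dead cells at 72 hours, and score core and rim separately.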